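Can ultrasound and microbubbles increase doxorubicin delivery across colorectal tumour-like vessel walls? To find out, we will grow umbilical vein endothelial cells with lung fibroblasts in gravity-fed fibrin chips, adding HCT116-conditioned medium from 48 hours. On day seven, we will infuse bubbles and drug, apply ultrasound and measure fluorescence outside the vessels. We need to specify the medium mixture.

The measured effect requires bubbles inside vessels, and getting them there requires flow. Conditioning must therefore preserve perfusion. At one-half conditioned medium or above, networks become severely distorted and perfuse unreliably, though this has only been assessed qualitatively. Plate αvβ3 nevertheless keeps climbing, so maximising it selects against delivery.

One-third retains flow while widening vessels by roughly half. It follows that you should pilot zero, one-third and one-half, comparing day-seven dextran perfusion and diameter. Proceed to ultrasound with one-third if its widened vessels fill consistently.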